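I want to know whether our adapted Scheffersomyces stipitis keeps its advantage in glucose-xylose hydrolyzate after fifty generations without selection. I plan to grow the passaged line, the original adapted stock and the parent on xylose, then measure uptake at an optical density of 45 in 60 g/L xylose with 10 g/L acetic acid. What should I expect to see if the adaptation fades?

You would be looking for the loss of an ability in cells that may never be asked to use it. When the revealing challenge is left out, having a trait and lacking it can look alike. Cholesterol-fed zebrafish larvae, for instance, show consistently dark, fatty livers only after a two-day fast, possibly because hunger redistributes fat.

Your yeast's challenge is starting xylose metabolism in acid after living on glucose. If that is what adaptation improved, all three xylose-grown cultures could perform similarly, and you would miss a real loss.

Inoculum sugar can even reverse strain rankings, though this rests on few isolates, so test glucose-grown and xylose-grown cells of all three. Use 50 g/L sugar, harvest while some remains, wash, and count the lag in your uptake interval. Then divide each glucose-grown rate by its xylose-grown counterpart. If improved switching is fading, the passaged line's ratio should fall from the adapted stock's value toward the parent's.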